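Dear student,

Some immune cells from mouse tumours carry proton currents below a hundred picoamps. The channels are real, but acceptance rules for current size and reversal voltage, designed around robust cells, would probably throw out many good recordings.

Similarly, root DNA prepared with a soil kit can fail absorbance purity standards and still amplify fungal genes, since the absorbing contaminants need not hinder the reaction. In each case, the entrance test asks for something success does not require.

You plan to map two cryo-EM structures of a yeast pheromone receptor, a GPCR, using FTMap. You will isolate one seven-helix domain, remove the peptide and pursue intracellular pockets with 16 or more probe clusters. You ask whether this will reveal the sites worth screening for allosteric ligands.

Your plan also imports an entrance test, and those tend to exclude unfamiliar positives. Cluster count takes the place of current size or purity, so I suspect you could wrongly declare the intracellular face undruggable.

Sixteen is a soluble-protein benchmark. In better-studied GPCRs, even interior allosteric pockets bind potent ligands with 7 to 13 clusters. Please shortlist pockets that reach the top three in either structure, using both FTMap and FTSite, and rerank after summing adjacent hot spots within a cavity. Yeast receptors are distant relatives, so first confirm that your pipeline recovers known sites in mammalian ones, then test your candidates experimentally, including those below 16.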